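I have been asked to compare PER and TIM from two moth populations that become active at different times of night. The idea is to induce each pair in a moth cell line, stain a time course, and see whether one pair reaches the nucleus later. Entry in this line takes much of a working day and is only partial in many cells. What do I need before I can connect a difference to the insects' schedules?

If I rush, I could credit the moths with a delay that belongs to the dish. Fly PER and TIM are the reason to be careful. In an S2 subline with slow, partial entry, adding importin α1 gets them into the nucleus sooner and in more cells. Extra importin α1 does nothing to the fly's behavioral period, though, so a lag in culture can move without the rhythm following.

My moth cells may or may not respond that way, but they have the same warning sign. I need the relevant importin, and the moth counterpart of α1 is my first candidate. It must be full length, since removing the importin-β-binding domain stops it driving import.

I'll give one inducible wild-type pair either constitutively expressed importin or an equal amount of empty vector. On coded slides, I'll classify at least 100 cells per condition as nuclear, uniform or cytoplasmic at two, four and eight hours after induction.

If nothing shifts, I'll drop the extra plasmid. If entry advances or becomes fuller, I'll compare the populations both ways and describe entry as sensitive to importin dose.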